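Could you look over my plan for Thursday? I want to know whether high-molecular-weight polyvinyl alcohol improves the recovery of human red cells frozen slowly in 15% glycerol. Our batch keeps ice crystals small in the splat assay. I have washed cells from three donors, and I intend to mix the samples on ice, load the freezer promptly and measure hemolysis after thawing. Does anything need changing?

Post-thaw hemolysis reflects both ice damage and whatever an additive does to the cells. With a small glucoside such as β-PMP-Glc, cold or skipped preincubation can push recovery below glycerol alone, possibly because the compound needs warmth to enter cells or interact with their membranes. Your additive is a large polymer that acts outside cells, so there is no uptake to wait for. Mix on ice and load promptly, as you planned.

1. Prepare several polymer concentrations and a glycerol-only control for each donor, keeping handling times equal.
2. Nucleate at −5°C and hold for five minutes.
3. Cool at 1°C/min to −40 or −50°C before moving to −80°C. An earlier move effectively speeds freezing, which can improve the control and hide a benefit.
4. Thaw at 37°C, then measure hematocrit and both supernatant and total hemoglobin.
5. Calculate percent integrity as 100 × [1 − (1 − hematocrit) × supernatant hemoglobin / total hemoglobin], entering hematocrit as a fraction.

You can read the difference from each donor's control as the polymer's effect.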